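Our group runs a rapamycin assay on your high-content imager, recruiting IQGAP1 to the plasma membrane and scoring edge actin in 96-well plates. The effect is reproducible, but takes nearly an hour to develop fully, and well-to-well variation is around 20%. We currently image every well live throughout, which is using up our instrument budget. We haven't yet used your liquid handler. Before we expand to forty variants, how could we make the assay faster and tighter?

Switch to a fixed endpoint and use the liquid handler for dosing and fixation. Add prewarmed 5x rapamycin to 100 nM final, incubate off the imager for 60 minutes, then fix in 4% formaldehyde for 15 minutes, matching the dosing order and pace. Stain with phalloidin and Hoechst.

To reduce variation, dispense gently, fill the outer wells with buffer and let cells settle for 20 minutes at room temperature after seeding. Score a few hundred cells per well within a fixed expression range, using scattered triplicates normalized to wild-type and FKBP-only controls on each plate.

First run one plate fixed at 0, 15, 30, 45 and 60 minutes, since an earlier point may separate the controls adequately. Save live imaging for interesting variants.

If IQGAP1 itself arrives much later than free FKBP, actin may be holding it. A brief latrunculin A pulse and washout, with rapamycin throughout, might speed recruitment, though you would then be scoring actin regrowth.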